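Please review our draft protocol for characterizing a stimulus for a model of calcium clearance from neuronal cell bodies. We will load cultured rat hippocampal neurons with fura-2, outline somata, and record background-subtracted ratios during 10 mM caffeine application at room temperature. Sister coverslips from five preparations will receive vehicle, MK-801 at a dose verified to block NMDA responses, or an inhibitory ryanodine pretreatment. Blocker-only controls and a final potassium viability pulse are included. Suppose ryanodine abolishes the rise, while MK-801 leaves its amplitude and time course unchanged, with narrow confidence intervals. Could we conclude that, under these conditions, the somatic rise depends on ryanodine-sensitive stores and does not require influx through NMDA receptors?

The claim is limited to the somatic rise under these conditions, so I need to see whether anything else could produce this pattern. Caffeine enters the cell and can interact with fura-2 as well as with ryanodine receptors. An optical artifact should persist after ryanodine, however, so it cannot explain a rise that disappears. Dye trapped in organelles or added buffering could distort amplitude and decay, but would do so in all three arms. That matters for fitting clearance rates later, without changing the source of the signal.

Ryanodine might close the channels or lock them partly open and drain the store. Either action implicates ryanodine-sensitive stores. Dead or unresponsive cells would also give a flat trace, but the potassium pulse tests for that, and the blocker-only controls would expose a shifted baseline.

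Caffeine also antagonizes adenosine receptors and could promote glutamate release, bringing calcium in through NMDA receptors. Because MK-801 needs open channels, I might worry about incomplete block. But the dose is verified to block NMDA responses, and any substantial opening during caffeine would let the drug act and alter at least the later part of the transient. Unchanged amplitude and time course, with narrow intervals across five preparations, leave little room for that contribution.

Once released, calcium is buffered, taken into mitochondria, returned to the store or extruded, and store depletion may recruit entry through other channels. Some of the measured calcium could therefore come from outside. That would undermine a claim that stores supply all of it, but the proposed wording says only that the rise depends on them and does not require NMDA receptors.

I see no material risk of misattribution within that scope. The protocol can go ahead as drafted, and those results would support the conclusion as worded.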